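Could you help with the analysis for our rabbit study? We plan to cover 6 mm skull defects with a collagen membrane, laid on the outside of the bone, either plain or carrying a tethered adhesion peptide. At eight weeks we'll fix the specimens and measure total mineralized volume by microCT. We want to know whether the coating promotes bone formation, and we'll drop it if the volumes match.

Your coating faces the outer surface, but bone can also grow from the dural side. Pooled microCT can miss localized effects in mouse skull knockouts, which justifies a precaution in your rabbits.

Make new bone area beside the membrane your primary outcome. Preserve both skull surfaces, section through each defect's center and identify old bone by its cement line. Outline new bone separately above the outer cortex, beyond the cut edge and under the inner cortex. Compare coated with plain membranes at each location before deciding whether to drop the peptide.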